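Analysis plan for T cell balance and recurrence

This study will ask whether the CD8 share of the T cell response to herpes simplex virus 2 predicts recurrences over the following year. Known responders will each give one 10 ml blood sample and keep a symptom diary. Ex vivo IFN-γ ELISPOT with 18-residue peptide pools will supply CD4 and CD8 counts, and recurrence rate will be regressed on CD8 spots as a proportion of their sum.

Both counts will come from one M-450 anti-CD8 Dynabead separation, halving the blood that paired depletions require. Bead-bound CD8 cells approximately match CD4-depleted PBMCs for these responses, although other antigens or borderline responses would require a direct comparison first. Selecting CD4 cells instead would undercount them and inflate the CD8 share.

A common peptide dose would also distort that share, as the high dose lowers CD4 counts and the low dose lowers CD8 counts. We will therefore stimulate bound cells at 3.3 µg/ml per peptide and unbound cells at 0.33 µg/ml, expressing both per 500,000 starting PBMCs.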